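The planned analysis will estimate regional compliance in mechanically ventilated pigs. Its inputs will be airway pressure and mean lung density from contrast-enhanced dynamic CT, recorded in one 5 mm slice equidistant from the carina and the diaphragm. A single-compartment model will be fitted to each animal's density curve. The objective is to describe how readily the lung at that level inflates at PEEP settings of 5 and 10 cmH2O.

The model assumes unchanging tissue, yet such pigs have denser lung cranially, and its caudal movement probably shrinks the inspiratory fall being fitted. As this finding differs among laboratories, we will first image three contiguous 5 mm slices simultaneously in a few ventilated animals. We will compare mean densities within breath phase and injury group, and establish the direction of movement from a landmark. We will fit uncorrected densities and report apparent fixed-plane compliance. The underlying fall will be designated probably conservative only if density rises cranially and movement is caudal.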